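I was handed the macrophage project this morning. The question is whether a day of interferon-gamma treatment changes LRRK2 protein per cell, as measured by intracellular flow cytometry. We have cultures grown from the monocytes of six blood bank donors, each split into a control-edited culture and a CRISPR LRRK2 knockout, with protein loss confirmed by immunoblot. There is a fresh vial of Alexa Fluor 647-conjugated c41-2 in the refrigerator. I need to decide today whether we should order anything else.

Most people would simply stain the normal cells beside the knockouts and take the difference. Before I do that, I should ask whether there is enough native protein to see.

There may not be when the cells come from wild-type mice. Cultured mouse macrophages have only about a fifth of the LRRK2 found in human macrophages, and a perfectly good antibody can leave mouse cells overlapping the knockouts. For a mouse project, I would order BAC transgenics that overexpress normal Lrrk2. These cultures came from blood donors, though, so they already have the human abundance that those animals are meant to supply. The ordinary comparison is the right one, and I will run it as follows.

1. I will divide each donor's control and knockout cultures into treated and untreated wells, then harvest them together.

2. I will apply a viability dye, block Fc receptors and stain surface markers before fixing and permeabilizing.

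3. Using spare cells, I will titrate c41-2 and keep the concentration that best separates live control macrophages from knockouts. If they overlap, I will examine the permeabilization and the conjugate first.

4. I will stain all four conditions from each donor in parallel at that concentration and acquire them with identical settings.

5. For each treatment, I will calculate specific signal as the control culture's median fluorescence minus the median of its matching knockout. Activation can change background, so treated cells need a treated knockout.

6. I will compare treated and untreated specific signals within each donor, counting the donor as the replicate.

Nothing more needs ordering, and I can report the results as endogenous LRRK2.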